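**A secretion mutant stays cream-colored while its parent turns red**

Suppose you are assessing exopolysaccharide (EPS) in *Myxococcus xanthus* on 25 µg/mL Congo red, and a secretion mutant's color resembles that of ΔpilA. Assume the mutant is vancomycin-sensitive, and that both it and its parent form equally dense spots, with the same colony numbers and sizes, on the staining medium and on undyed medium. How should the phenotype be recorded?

**Possible concern.** Congo red can mislead when it suppresses the strain being stained. The known example is ΔmrtX, which is inhibited more than its parent at 20–30 µg/mL but shows no EPS defect with calcofluor white or trypan blue. A poorly growing spot cannot settle whether such a strain makes EPS.

**Deciding observation.** Here, spot density, colony number and colony size are unchanged by the dye. Inhibition therefore does not account for the cream color. Although ΔmrtX is also sensitive to vancomycin, sharing that trait does not outweigh normal growth on the very medium you are reading.

**Action.** Score the plate as usual. The red parent shows that the stain is working, and ΔpilA shows how an EPS-negative strain looks under these conditions. There is no need to lower the concentration or change stains before interpreting the difference. Complement the mutation in the normal way if you want to attribute the phenotype to that gene. Record the weak staining as qualitative evidence of reduced EPS.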